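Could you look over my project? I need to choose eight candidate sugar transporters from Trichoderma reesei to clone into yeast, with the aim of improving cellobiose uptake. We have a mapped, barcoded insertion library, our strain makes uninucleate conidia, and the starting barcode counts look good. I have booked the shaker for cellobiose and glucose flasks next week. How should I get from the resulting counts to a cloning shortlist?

The customary route is to sequence mycelium from those flasks, but its replicate fitness scores can be almost unrelated, correlating at around 0.1. Your shortlist could be largely luck, even with familiar genes on it. New spores harvested from agar should bring you nearer 0.6, possibly because spores remix and hyphae cannot.

Revive the library on supplemented rich agar and freeze some fresh conidia as a reference. Spread the rest on replicate minimal plates containing 1% cellobiose or 1% glucose. When the next crop of conidia matures, mix each replicate's harvest and sequence its barcodes.

Compute log2(final share / reference share) and average within genes. Require a score below −1.5 and a score-to-standard-error ratio below −3, against both the inoculum and glucose. The glucose comparison stops you from cloning genes that merely support sporulation. Favor transporters with several concordant insertions, and test those mutants individually.

This advice rests on one related species, so begin with a small run, checking replicate correlations and the loss of known cellobiose mutants.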